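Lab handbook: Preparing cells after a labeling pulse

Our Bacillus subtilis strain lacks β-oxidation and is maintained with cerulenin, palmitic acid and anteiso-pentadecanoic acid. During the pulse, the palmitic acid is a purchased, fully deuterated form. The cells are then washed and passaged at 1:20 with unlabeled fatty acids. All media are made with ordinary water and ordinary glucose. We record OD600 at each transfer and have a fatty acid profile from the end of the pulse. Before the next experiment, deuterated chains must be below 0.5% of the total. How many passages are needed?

Two passages are enough, and the ordinary dilution calculation applies.

That calculation becomes unreliable when the chains being cleared are ones the cell can make. Cerulenin may leave some synthesis running, so removing native fatty acids can take much longer than predicted and needs GC/MS at every passage. Here, the chain being cleared came from a bottle. Cells growing in ordinary water on ordinary glucose cannot make fully deuterated palmitate, however well or badly the inhibitor works.

1. Take the starting labeled fraction, f, from the profile at the end of the pulse. You can also set f to 1, which gives the most conservative answer.

2. Wash the cells in medium containing fatty-acid-free albumin and move them to a clean flask. This removes free label that they could otherwise continue to take up.

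3. Dilute 1:20 into the usual medium with fresh cerulenin and both unlabeled fatty acids. The cells need a high-melting and a low-melting chain to keep their membranes suitably fluid.

4. Regrow to the density at which the pulse ended, normally an OD600 of 0.8–1.0. It is the addition of new membrane that dilutes the label, so a transfer counts only after full regrowth.

5. Repeat the dilution and regrowth once. The cells have now increased their mass 400-fold, which is about nine doublings.

6. Calculate the remaining fraction as f × D^(-n), where D is the dilution factor and n is the number of passages. With D = 20 and n = 2, even a completely labeled starting membrane falls to 0.25%, which meets the limit.

7. Harvest the cells, and record the densities, passage count and calculated carryover so that others can follow the estimate. Further passages are unnecessary because nothing can replenish the label.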